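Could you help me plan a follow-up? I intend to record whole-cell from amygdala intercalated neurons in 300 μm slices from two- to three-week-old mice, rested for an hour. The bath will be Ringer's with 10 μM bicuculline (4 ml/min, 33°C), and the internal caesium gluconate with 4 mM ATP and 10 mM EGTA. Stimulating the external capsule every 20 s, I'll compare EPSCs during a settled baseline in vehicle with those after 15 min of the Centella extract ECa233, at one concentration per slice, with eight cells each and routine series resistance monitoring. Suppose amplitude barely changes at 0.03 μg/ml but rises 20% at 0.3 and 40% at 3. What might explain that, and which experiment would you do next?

The first alternative I would consider is drift during whole-cell recording, since extract always follows baseline. However, your 0.03 μg/ml cells experience the same dialysis, stimulation and solution change and barely move. With vehicle matched and series resistance stable, drift is unlikely to produce graded increases of 20% and 40%.

Bicuculline also makes it easier for capsule stimulation to recruit basolateral neurons that excite intercalated cells. This would chiefly add late, variable components, so it is an unlikely explanation if the initial slope of a short, fixed-latency EPSC grows along with its peak. You can check that in the same traces.

I would read the result as a concentration-dependent enhancement of excitatory transmission, through either more glutamate release or greater AMPA receptor number or function. Reduced GABA-A inhibition is a poor explanation because it is already largely blocked. Caesium and 10 mM EGTA likewise make postsynaptic potassium channels and bulk calcium signalling less likely routes.

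Next, I would repeat 3 μg/ml at about −70 mV with paired pulses 50 ms apart, including a washout, and record miniature EPSCs in tetrodotoxin in separate cells. A lower paired-pulse ratio with more frequent miniatures of unchanged size would favour increased release probability. Larger miniatures with an unchanged ratio would favour a postsynaptic action, which you could confirm with AMPA puffs. If neither changes, look at fibre recruitment or a pathway-specific effect, remembering that miniatures sample all of the cell's excitatory inputs.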